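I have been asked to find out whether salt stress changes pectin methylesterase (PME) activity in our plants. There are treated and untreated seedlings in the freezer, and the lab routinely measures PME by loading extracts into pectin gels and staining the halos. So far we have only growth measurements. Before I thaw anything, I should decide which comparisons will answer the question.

Salt appears to stimulate PME that is already present. Extraction replaces the enzyme's ionic surroundings, so both groups could look alike on one ordinary plate. I need the salt in the gel itself. I will extract with 500 mM KCl, keeping NaCl out of my controls, and split each extract between gels with and without 100 mM NaCl, matching protein and buffer volume. Larger halos with salt would show direct activation. To infer that this also happens in the plant, I must check with the 2F4 antibody whether treated walls contain more de-esterified pectin.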